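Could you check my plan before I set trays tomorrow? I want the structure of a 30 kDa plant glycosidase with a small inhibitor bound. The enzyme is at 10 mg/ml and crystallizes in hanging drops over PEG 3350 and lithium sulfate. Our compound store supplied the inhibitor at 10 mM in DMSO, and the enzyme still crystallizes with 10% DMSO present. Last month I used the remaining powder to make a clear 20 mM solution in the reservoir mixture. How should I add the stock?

Once a stock is diluted into a drop, the compound has to stay dissolved in aqueous PEG and salt with little help from DMSO. Hydrophobic inhibitors can precipitate at that point and prevent crystal growth, which is when a surfactant vehicle is worth trying. Yours dissolves at 20 mM in the reservoir mixture itself, about twenty times what you need, so use the DMSO stock you have.

Mix 1 µl of enzyme with 1 µl of reservoir solution, add 0.2 µl of stock, and seal over your usual reservoir. The inhibitor starts at 10 × 0.2/2.2, or about 0.9 mM. The enzyme starts near 0.15 mM, giving a sixfold excess of inhibitor. DMSO comes to about 9%, within the range your crystals tolerate.

Set a few neighboring drops with plain DMSO to confirm that this batch of enzyme behaves normally. After collecting data, calculate an omit map and look for the inhibitor in the active site, since even a freely soluble compound can be absent from a good crystal.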